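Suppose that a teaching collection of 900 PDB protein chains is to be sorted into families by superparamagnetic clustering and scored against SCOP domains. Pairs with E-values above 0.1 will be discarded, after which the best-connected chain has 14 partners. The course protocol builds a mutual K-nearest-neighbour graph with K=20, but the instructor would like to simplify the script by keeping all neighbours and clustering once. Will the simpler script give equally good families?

It will. A neighbour limit matters only when it removes edges.

In a large, densely connected PDB collection, the limit does remove edges, and lifting it is costly. Going from K=20 to all neighbours adds a few percent to coverage and over a third to the errors, mostly among chains that were already clustered. The remedy there is to increase K in stages, freezing assignments along the way.

Here, however, no chain has more than 14 partners. Every partner is therefore among a chain's nearest 20, and every retained pair qualifies as mutual. The K=20 graph and the all-neighbour graph have identical edges and distances. Two runs could differ through random sampling, as any two runs can, but the change of setting has no effect.

The procedure is the ordinary one.

1. Compare all chains with one another, remove self-matches and keep the pairs with E-values of 0.1 or less.
2. Join every retained pair by an edge with distance d = −1/log10(E). An E-value of 0.01, for example, gives a distance of 0.5.
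3. Give each chain a spin with 20 possible states. Raise the temperature from 0.0001 to 2 in steps of 0.01, running 200 iterations per step and starting each step from the previous configuration.
4. At each temperature, link neighbours whose spin correlation exceeds 0.5. The connected groups are the clusters.
5. Collect the leaf clusters, which are those that melt without dividing into two or more subclusters of at least three members.
6. Give each leaf its majority SCOP label, and report the fraction of chains clustered and the fraction of those that disagree with their label. Because this score ignores splitting, also count the leaves that each known family occupies.

The instructor should remove the neighbour limit from the script and cluster this collection once.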